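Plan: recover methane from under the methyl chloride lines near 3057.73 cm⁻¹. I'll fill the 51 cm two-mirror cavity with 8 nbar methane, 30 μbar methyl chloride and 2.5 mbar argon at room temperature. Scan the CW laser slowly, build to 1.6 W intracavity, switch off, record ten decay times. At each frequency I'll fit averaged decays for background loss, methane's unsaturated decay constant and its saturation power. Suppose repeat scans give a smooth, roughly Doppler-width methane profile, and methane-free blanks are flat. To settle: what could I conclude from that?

I first wonder about Lamb dips, since both travelling waves address the same molecules at line centre, and a methane-free blank cannot cancel that. At 2.5 mbar, though, any dip would be roughly ten megahertz wide against a Doppler width near 280 MHz, and velocity-changing argon collisions help fill it. I am also fitting unsaturated absorption with saturation power free at each frequency, which should absorb much of the extra bleaching. A coarse scan could miss a narrow residual, but that would barely alter the profile or its area.

Next I ask whether methyl chloride could saturate slightly and masquerade as methane. Provided my blanks contain the same methyl chloride and argon at the same power, their flatness limits that directly. Adding 8 nbar of methane hardly changes the collisions, although its absorption shortens the decay, so I would match the starting power and fitted power range.

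I would conclude that the method recovers methane from beneath the methyl chloride lines under these conditions, without appreciable cross-talk or Lamb-dip distortion at my resolution. Absolute accuracy is a separate claim, which I would check by comparing the integrated absorption with the known line strength and a methane-in-argon filling.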